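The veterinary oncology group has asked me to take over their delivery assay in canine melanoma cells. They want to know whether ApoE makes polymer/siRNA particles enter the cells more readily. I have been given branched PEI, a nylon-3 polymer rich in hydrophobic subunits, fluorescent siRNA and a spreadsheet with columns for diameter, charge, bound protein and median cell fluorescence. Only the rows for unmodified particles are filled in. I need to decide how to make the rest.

These numbers come from two different environments. Diameter, charge and bound protein describe particles in clean buffer, while cell fluorescence comes after hours in culture medium. A preparation can thus pass three columns and fail the fourth. That is the danger if I prime with polysorbate 80, as I would for a solid particle. Polyplexes treated that way can carry more ApoE and measure normally, yet deliver no more than bare siRNA. With PEI, the surfactant can do this by itself, and using less may just make the complexes unstable. I will put the protein directly onto untreated polyplexes.

First I need the polymer mass in picograms, which is the product of siRNA picomoles, nucleotides per duplex, the N/P ratio and the mass per protonatable unit. For PEI I will take 7 and 43 g/mol for the last two. The nylon-3 needs its own values.

The polymer goes into the siRNA in 10 mM HEPES, pH 7.2. Thirty minutes later I add ApoE to 12.5 µg/mL, followed by an hour at room temperature. That amount is only a first guess, to be tuned by uptake.

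Each well of a 24-well plate gets 50 pmol siRNA and 24 hours without serum. My references are bare siRNA and uncoated particles made up to the same volume. Before cytometry I will mask surface dye with trypan blue, since the nylon-3 is sticky.

For the protein column, I will spin down a parallel preparation twice, for 10 minutes at 12,500 g each time, and compare it with pure ApoE by SDS-PAGE.

I should warn the group that PEI will probably barely improve and that the nylon-3 is the better prospect. I am extrapolating from sparse evidence in another cell type, so I will confirm with knockdown, and compete with receptor-associated protein before crediting any receptor.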